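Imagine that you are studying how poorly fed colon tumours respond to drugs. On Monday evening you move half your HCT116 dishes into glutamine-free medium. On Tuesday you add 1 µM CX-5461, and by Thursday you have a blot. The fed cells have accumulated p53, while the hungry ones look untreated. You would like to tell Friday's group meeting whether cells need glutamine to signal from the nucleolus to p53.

Before you make that slide, follow the chain. The drug inhibits polymerase I, pre-rRNA falls, spare uL5 and uL18 inhibit MDM2, and p53 builds up. You have looked only at the last link. In glutamine-deprived cells, 1 µM can fail at the start, leaving pre-rRNA about where it was. Yet give about 10 µM, and both responses can return. You cannot call a relay broken until you have sent it a signal.

Might the cells simply have stopped making uL5 and uL18? No, that synthesis continues without glutamine, and we do not yet know what causes the resistance. Suppressed translation is the likely story in total starvation, where glucose, amino acids and serum are all gone.

So here is next week's experiment. Give the cells 16 hours in zero or 4 mM glutamine, then 8 hours with vehicle, 1 µM or 10 µM, and doses between if you can. Harvest without refeeding. Alongside p53, measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, and divide each value by the vehicle from the same medium. Your working dose is the lowest that moves both.

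If both stay flat, doubt your dose. If only pre-rRNA drops, now you may look downstream. An MDM2 inhibitor in a spare dish tells you whether p53 can rise at all.

Two checks remain. Abundance is synthesis times lifetime, so label nascent RNA to see transcription itself. For lifetime, sample for an hour after 20 µM actinomycin D, plot the natural log of abundance against time, and divide ln(2) by the magnitude of the slope. Then, because CX-5461 also hits topoisomerase II, measure γH2AX, see whether uL5/uL18 knockdown abolishes the induction, and titrate BMH-21 for comparison.

Remember that tenfold is a starting guess from colorectal cultures. Retitrate when the line or serum changes, and do not assume it works in a mouse.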